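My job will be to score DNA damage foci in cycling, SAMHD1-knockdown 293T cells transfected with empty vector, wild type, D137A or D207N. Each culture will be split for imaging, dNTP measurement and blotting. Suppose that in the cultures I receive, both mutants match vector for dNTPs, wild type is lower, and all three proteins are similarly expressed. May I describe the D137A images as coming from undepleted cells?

In dividing 293T cells with SAMHD1 knocked down, overexpressed D137A produces partial dNTP depletion, even though the isolated protein is reportedly defective. Experience is mixed across labs, which is why one measures locally and keeps D207N as the null.

The danger comes from calling cells undepleted on the strength of the mutant's name. Here the measurement comes from the very cultures being imaged. Wild type shows that depletion is detectable, D207N matches vector, and the blot rules out poor D137A expression. I will label the D137A samples undepleted and score the foci as usual.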